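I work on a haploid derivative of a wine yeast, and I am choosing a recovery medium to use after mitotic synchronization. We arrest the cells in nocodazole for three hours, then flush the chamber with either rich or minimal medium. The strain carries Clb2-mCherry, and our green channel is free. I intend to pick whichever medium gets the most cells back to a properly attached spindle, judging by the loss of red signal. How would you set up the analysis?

Put Mad2-GFP in that free channel before choosing. Red signal disappears whenever APC/C activates, including when cells slip through an unsatisfied checkpoint. In laboratory yeast after such a wash, slippage can account for over half of complete degradations. Reattachment takes up to an hour, and the arrest probably weakens as fewer kinetochores remain unattached. Your apparent winner could simply be the medium that allows more slippage.

1. Record both colours from G1 through arrest and recovery, taking about eleven Mad2 sections at 0.3 µm spacing.
2. Subtract background from Clb2, average across mother and bud, smooth, and mark where a lasting decline starts.
3. Keep separate tallies of cells that stay arrested and partial degraders, which lose less than half their signal within 90 minutes.
4. Deconvolve the Mad2 stacks, make maximum projections, and apply a Laplacian-of-Gaussian filter. The highest value in each cell is its localization index.
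5. Multiply the largest G1 index by 1.1 to obtain a cutoff.
6. Make the decisive call at the frame where Clb2 starts falling. Above the cutoff means slippage, and below means satisfaction. Slippers tend to leave earlier, but timing cannot replace this call.
7. Compare media by the fraction of all cells exiting with the checkpoint satisfied, and confirm that nearby cutoffs preserve the ranking.
8. To quantify residual Mad2, sum a 5×5 pixel box around the focus in average projections without deconvolution. Early slippers should retain more.
9. Track a fluorescently marked chromosome. If it missegregates with frequency p, then 1 − (1 − p)^16 estimates the fraction of cells with any error, assuming sixteen chromosomes behaving alike and independently. Agreement with your slippage fraction is supportive, without proving that every slipper missegregates.

Mad2 reports attachment indirectly, and your strain may behave differently from W303, so base the choice on your own proportions.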